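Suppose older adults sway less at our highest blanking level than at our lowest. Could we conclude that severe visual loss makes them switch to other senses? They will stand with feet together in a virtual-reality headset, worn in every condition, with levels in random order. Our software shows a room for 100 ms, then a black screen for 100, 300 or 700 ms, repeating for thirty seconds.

**Best answer:** The headset's weight is the familiar complaint, but it's the same at every level. The difficulty is that your levels differ in two respects that always travel together. An effect credited to one could belong wholly to the other, however many people you test.

As your black fraction goes from 50% to 87.5%, the scene's reappearance rate falls from 5 to 1.25 Hz. Less sway could mean a switch of senses, or just relief from rapid flashing. You might report an adaptive strategy that nobody used.

You could conclude only that those two timings differ. Strobe goggles timed this way don't deliver an ordered dose in firm-surface single-leg stance: healthy young adults reach a plateau by around 50% occlusion, and those with chronic ankle instability possibly sway more at the faster setting. Neither explanation has been confirmed there, and the pattern can't be assumed for your participants or headset.

Run 50%, 75% and 87.5% blanking with the cycle fixed at 200 ms, then again at 800 ms. If sway falls with blanking at a constant rate, switching remains plausible, though unproven. If it follows only the rate, drop the claim about severity.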